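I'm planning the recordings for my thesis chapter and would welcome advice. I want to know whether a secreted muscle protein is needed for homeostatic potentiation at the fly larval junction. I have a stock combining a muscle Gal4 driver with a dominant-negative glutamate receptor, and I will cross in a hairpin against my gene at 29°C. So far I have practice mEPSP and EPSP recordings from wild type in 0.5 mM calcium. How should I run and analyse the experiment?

Change two things first: use a driver control as your baseline, and work at 25°C if knockdown is sufficient.

Near 30°C, a muscle driver alone can lower quantal size by 35–40% and raise quantal content by about half. A smaller offset can remain at 25°C. Heat also undermines compensation for a dominant-negative receptor, so at 29°C you could see a shortfall even if your gene is irrelevant.

1. Rear all groups together at each temperature. Include wild type, undriven transgenes, and four heterozygous driver groups: neutral hairpin, your hairpin, and each hairpin with the dominant-negative receptor.
2. Calculate each junction's quantal content as mean EPSP divided by mean mEPSP.
3. Compare the neutral-hairpin driver group with wild type to see how much it already compensates. Compare undriven transgenes with wild type for leak or insertion effects.
4. Test the driven groups against that driver control. Don't additionally require a difference from wild type, because lost compensation can return release to just that level.
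5. Express quantal size and content as ratios to the driver control, m and q. When m falls, q ≈ 1/m with an unchanged EPSP means full compensation. A q between 1 and 1/m means partial compensation, and q ≤ 1 means none beyond the control's.
6. Examine knockdown without the receptor construct. If quantal size matches the driver control but content drops, consider both reduced baseline release and lost compensation for the driver.
7. Repeat any warm failure at 25°C, verifying knockdown because Gal4 weakens on cooling. Claim a homeostatic defect only if the receptor group with the neutral hairpin compensates for a comparable impairment.
8. Measure input resistance and count boutons, as both can decline with heat.

These expectations rest on limited work that did not test RNAi or correct for nonlinear summation. Let your own controls establish the offset and the temperature limit.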